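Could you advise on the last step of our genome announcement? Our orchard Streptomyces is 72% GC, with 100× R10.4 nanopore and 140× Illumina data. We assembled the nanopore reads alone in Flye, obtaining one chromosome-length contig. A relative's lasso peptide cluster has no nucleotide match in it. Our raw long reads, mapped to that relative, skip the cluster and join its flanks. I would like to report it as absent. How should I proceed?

Report the cluster as absent. False absences at high GC can arise when an assembler starts from an Illumina graph and inherits its gaps, although labs differ in whether they see this and each strain needs checking. Your Flye assembly came from nanopore reads alone, so it had no such graph, and your mapping already confirms the result. No reassembly is needed. State the assembler, chemistry and depth, give the cluster's coordinates in the relative, and mention the reads joining its flanks. Then submit the announcement as planned.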